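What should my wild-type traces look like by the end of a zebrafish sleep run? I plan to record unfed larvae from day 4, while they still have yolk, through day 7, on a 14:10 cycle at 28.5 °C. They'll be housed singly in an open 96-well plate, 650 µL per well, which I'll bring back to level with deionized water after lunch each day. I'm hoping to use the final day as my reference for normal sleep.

Best answer: Most people would ask about hunger, but your larvae start with yolk, and going unfed is standard over these ages.

I'd look instead at bringing the wells back to level. Restoring a volume once a day doesn't hold its composition steady. Water escapes between visits, leaving everything else more concentrated, and the whole change is reversed in seconds.

For your fish, a 10% loss would mean about 11% more salt, followed by sudden dilution and the commotion of pipetting. Expect a day and night rhythm, possibly with a blip after lunch, but daytime activity may weaken as the run goes on. Refilled plates reportedly do worse in this respect than sealed ones. Nobody has put a size on that, and salinity is only the probable reason. Since sleep is scored as a minute or more without movement, sluggish larvae could give you a reference that overstates normal sleep.

You don't need access, so close the wells with the optical adhesive film sold for qPCR. Larvae this young tolerate it, in spite of what you'd expect about oxygen. Fill to the rim on the evening of day 4, dry the rims, and press the film around every well. Set thresholds through it in both light and darkness, and add nothing afterward. Load extra fish, because any well with a bubble or leak must be excluded to keep the tracking reliable. You should then see high daytime activity through the final day. If it fades, check health, temperature and the seal, and compare siblings in sealed and refilled plates.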